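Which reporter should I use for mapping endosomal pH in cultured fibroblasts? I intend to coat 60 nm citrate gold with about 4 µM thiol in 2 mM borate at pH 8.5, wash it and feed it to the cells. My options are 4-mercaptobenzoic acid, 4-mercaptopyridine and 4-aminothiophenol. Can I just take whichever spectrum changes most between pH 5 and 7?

A Raman pH map arises when cells take up coated particles and local protonation changes the reporter's band ratios. You therefore need a usable suspension before spectral sensitivity matters.

Under your coating conditions, aminothiophenol precipitates the gold quickly and completely. Its para group has a Hammett σp of −0.66, well below the approximate −0.2 boundary for staying dispersed. That rule cannot clear your other options, because mercaptobenzoic acid carries a charged substituent at this pH and mercaptopyridine has a different ring.

Test each beside two control aliquots, one given 4-nitrobenzenethiol and one given only acetonitrile. Spin and resuspend them alike, then compare colour and absorbance at 539 nm. If either control clumps, fix the conditions first. Accept a candidate that remains red and matches both, and screen other pH reporters individually if neither does. Check again in culture medium and your calibration buffers, since success in borate may not survive salt, serum or acidity.

Drop aminothiophenol, test the other two, and take the passing one with the best response across your range.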